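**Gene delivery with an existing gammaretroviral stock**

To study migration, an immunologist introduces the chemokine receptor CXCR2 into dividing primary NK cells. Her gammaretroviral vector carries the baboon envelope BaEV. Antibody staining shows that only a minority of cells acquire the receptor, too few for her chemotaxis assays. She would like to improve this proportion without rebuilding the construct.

Gene transfer depends strongly on the viscosity of the surrounding fluid. Culture medium lies well below the optimum of about 3 centipoise, and adding vector leaves that handicap in place. For BaEV lentivectors, reaching the optimum multiplies NK transduction by approximately five to eight, with no discernible cost to survival or killing. Commercial enhancers neither match nor supplement this effect. It declines in still thicker fluid and is slight when the envelope's receptor is scarce.

The immunologist should dissolve roughly 56 kDa methylcellulose at 3% in basal medium, measure a dilution series by viscometry at 37°C, and read the required concentration from a plot of log viscosity against concentration. That concentration must hold after cells and vector have been added. She should incubate the mixture with 100 U/mL IL-2 for 24 hours, wash, and return the cells to normal culture.

For gammaretroviral vectors the support is only preliminary. She should therefore split each donor between thickened and ordinary medium at several vector doses, and compare viable CXCR2-positive counts nine days afterwards.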